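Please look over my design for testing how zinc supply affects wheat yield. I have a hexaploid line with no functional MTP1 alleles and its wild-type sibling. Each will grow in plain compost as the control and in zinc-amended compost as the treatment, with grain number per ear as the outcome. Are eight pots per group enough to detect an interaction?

Your control compost is already a toxic dose for this genotype. Its nodes cannot hold back zinc, so both sexes fail. Expect no knockout grain in either treatment, however many pots you use, and none from halving soil zinc.

Build a fertile baseline instead. Transfer seedlings with thoroughly washed roots to equal volumes of sand and perlite, supplying complete nutrients with 0.005 µM ZnSO₄ three times weekly. Pilot increasing doses alongside wild types before choosing replication, because the fertility threshold is unknown and the baseline needs confirming in your background.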